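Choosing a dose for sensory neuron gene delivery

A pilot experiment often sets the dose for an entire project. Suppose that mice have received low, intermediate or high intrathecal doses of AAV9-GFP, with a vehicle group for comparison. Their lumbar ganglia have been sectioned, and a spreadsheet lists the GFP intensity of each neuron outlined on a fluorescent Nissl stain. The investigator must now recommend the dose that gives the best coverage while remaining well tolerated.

The spreadsheet alone cannot support this decision. At high doses, some of the brightest neurons can lose Nissl staining, and satellite cell nodules can replace other neurons. Neither appears in the table, so a harmful dose may seem harmless and less efficient than it is.

Return to coded, unsaturated images and overlay the outlines on GFP. Add missed cells that have neuronal morphology and an identifiable nucleus, then apply one threshold derived from untransduced ganglia. With N original neurons, P original positives and A added positives, each animal's coverage is 100 × (P + A)/(N + A). Present 100 × P/N too, since the adjustment is unvalidated and may be slight. Missing a tenth of the positives lowers a true 75% only to about 73%.

Damage may matter more to the choice. Grade neighboring hematoxylin and eosin sections blind for increased mononuclear cells and nodules, and compare neuron counts and sizes with vehicle controls. Wherever lesions occur, coverage describes survivors only. Prefer the lowest dose that gives sufficient coverage in healthy tissue, and recheck each new lot.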